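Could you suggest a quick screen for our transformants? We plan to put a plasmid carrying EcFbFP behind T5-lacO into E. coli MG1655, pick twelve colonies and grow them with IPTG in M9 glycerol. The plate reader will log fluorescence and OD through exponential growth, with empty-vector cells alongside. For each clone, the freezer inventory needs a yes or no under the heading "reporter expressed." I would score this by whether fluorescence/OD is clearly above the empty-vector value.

Your scoring rule is right for this job.

EcFbFP causes trouble when its time course is read as a history of promoter activity. With this strong plasmid promoter in M9, especially on glycerol, its fluorescence/OD falls during exponential growth while that of YFP stays nearly level. Someone studying that trend would need to use iLOV and benchmark it against YFP or GFP. Your inventory, however, asks only whether expression occurred, and EcFbFP answers that perfectly well.

Keep your construct and run the screen as follows.

1. Grow replicate wells of each clone and the empty-vector strain on one well-aerated plate, with the same medium and IPTG concentration.
2. Record OD and fluorescence, using 450 nm excitation and 495 nm emission.
3. Divide fluorescence by OD, and subtract the empty-vector ratio at a similar density.
4. Compare what remains with the scatter among the control wells.

Enter a yes for every clone that stands clearly above background, even if its ratio slopes downward, and freeze those clones.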